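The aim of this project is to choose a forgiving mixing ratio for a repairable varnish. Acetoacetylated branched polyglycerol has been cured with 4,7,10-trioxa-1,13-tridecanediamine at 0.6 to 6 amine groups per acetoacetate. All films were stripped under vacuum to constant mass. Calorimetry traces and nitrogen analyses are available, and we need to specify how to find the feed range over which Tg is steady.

The usual analysis fits a rise and a plateau, which misleads when singly attached diamine can cyclize onto its own enamine. That apparently happens with 1,3-diaminopropane, whose six-membered aminal survives stripping and lowers Tg despite stoichiometric nitrogen content.

Our diamine has thirteen spacer atoms, so its ring would have 13 + 3 = 16 members and is unfavorable. Stripping should convert pendant amines into crosslinks through transamination.

We will therefore fit the ordinary plateau, inspect the residuals, and choose a ratio comfortably inside the level region.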